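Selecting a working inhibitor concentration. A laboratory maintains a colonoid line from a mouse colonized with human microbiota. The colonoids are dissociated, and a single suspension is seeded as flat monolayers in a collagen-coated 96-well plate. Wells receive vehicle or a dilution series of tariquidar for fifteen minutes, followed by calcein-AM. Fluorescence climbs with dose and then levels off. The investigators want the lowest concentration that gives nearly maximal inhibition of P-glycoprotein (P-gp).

The standard reading applies, and brighter wells indicate less efflux.

Calcein becomes ambiguous when samples differ in the esterases that release it from its nonfluorescent precursor. Colonization can induce carboxylesterases together with P-gp, so cultures from colonized animals might outshine germ-free cultures despite having more transporter. Intact apical-in colonoids add a second difficulty by holding exported substrate in their lumens. Such a comparison cannot reveal which group pumps faster.

In this plate, however, all wells come from one suspension and share the same microbial history. Fifteen minutes is too brief for appreciable enzyme induction, and flat monolayers export into the overlying medium. The ordinary analysis is therefore sufficient.

1. Confirm that the wells have similar cell coverage and that the cells remain healthy at the highest dose. Solvent concentration, dye concentration, temperature and loading time should match throughout.
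2. Use readings taken at identical settings, with excitation near 495 nm and emission near 515 nm. Make sure the detector was not saturated, since that would create a false plateau.
3. Subtract the signal from cell-free wells handled in the same way, and average the replicates at each dose.
4. Calculate the percentage of maximal response as 100 × (F − V)/(M − V), where F is fluorescence at a given dose, V is the vehicle value and M is the plateau value.
5. Plot this percentage against the logarithm of concentration and fit a sigmoidal curve. Its midpoint gives the half-maximal concentration under these assay conditions.
6. Choose the lowest tested concentration on the plateau, and confirm it on independently seeded plates, each with its own vehicle wells.

The chosen concentration can be reported as giving nearly maximal inhibition of P-gp-mediated calcein-AM efflux in this line. No additional transport assay is needed to support that conclusion.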